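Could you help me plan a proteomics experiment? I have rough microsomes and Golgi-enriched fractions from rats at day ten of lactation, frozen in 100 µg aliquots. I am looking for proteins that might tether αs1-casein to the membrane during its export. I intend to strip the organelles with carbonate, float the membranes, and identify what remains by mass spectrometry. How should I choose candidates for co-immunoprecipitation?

Replace the carbonate before choosing candidates. Even with saponin, DTT and 1 M KCl, it leaves luminal proteins that can float and would enter your shortlist. Extract for 30 minutes at 4°C with 0.1% saponin in a buffer that dissociates casein micelles: 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20. Pellet, wash and float from 60% sucrose. The supporting evidence is qualitative, so confirm that β-casein and protein disulfide isomerase clear while calnexin and some αs1-casein float. Then prioritise reproducibly retained proteins, remembering that weak partners may wash off.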